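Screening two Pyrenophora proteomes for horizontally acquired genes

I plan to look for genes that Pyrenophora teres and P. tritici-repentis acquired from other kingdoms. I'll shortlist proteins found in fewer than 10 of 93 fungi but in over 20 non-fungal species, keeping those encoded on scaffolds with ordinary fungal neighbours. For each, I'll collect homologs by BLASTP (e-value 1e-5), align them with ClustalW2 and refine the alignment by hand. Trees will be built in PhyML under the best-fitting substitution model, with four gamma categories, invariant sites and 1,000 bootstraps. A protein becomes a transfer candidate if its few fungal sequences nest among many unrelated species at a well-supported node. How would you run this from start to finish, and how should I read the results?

Your workflow should give a credible shortlist. Read a Pyrenophora sequence nested within a well-supported bacterial or plant clade as good evidence of transfer, with the surrounding lineage as the likely donor group.

Start by searching both proteomes against the 93 fungi and a broad non-fungal database, counting species instead of hits. Apply your distribution filter, then check scaffolds for ordinary fungal neighbours. Collect homologs covering most of each protein, retaining every fungal hit and a representative spread of other taxa. Align them, remove fragments and ambiguous columns, select the model and run PhyML with your bootstraps. Root each tree on a defensible outgroup where one exists.

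Could another tree-building method move the fungal sequences? It could change weak nodes or the placement of very long branches. However, erasing a clear nesting would mean moving the sequences across several supported branches, and maximum likelihood with a fitted model and rate variation is already well suited to these data. Your candidates must also be rare in fungi and widespread elsewhere, which is evidence that does not depend on any tree. Method choice is therefore unlikely to overturn the candidates that meet your criteria.

When reading the trees, treat bootstrap support of roughly 70% as moderate and 90% or more as strong, looking at the nodes that enclose the fungi within the donor group. Fungi that merely sit as sister to all the other sequences, or in an unresolved region, do not qualify. For those that do, one transfer is usually simpler than many independent losses, and the fungal neighbours argue against contamination.

If both Pyrenophora species carry the gene and their copies group together, acquisition probably preceded their split. Copies in related fungi push it earlier, while presence in just one species suggests recent gain or loss from the other. Report each candidate with its donor group, support and inferred timing.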